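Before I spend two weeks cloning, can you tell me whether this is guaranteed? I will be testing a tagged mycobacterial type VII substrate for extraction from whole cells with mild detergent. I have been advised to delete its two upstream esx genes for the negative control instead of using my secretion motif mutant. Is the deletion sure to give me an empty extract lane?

No, but it is the right default. The contrast is established for one heterologous ESX-5 substrate in Mycobacterium marinum. There, motif mutation stops release and leaves the protein extractable, whereas pair deletion makes it undetectable in medium and extract while it remains in cells. Whether your substrate follows suit is unsettled, so build the check into your first run.

Grow intact and deletion constructs together, collect the cells and TCA-precipitate the medium. Rotate the cells for 30 minutes at room temperature in PBS with 0.5% Genapol X-080, then spin them out. Blot all three fractions, with GroEL reporting lysis and PE_PGRS reporting secretion and extraction.

Include serial dilutions of the intact sample, since a poorly expressed control can look blank simply through lack of protein. Should the deletion give a band or too little cellular signal, try a mutant of the responsible secretion system and assess exposure by staining intact bacteria.

Go ahead with the cloning, and accept the deletion when its extract is empty and the intact construct gives a band at matched cellular levels.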